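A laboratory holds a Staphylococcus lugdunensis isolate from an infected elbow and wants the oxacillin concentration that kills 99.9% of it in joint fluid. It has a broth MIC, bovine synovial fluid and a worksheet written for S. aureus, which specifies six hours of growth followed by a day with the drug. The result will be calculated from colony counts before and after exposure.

Choose the aggregate size to model, and add drug when this isolate reaches it. The reason follows from how the counts arise.

Cells incubated for time t reach a load N(t) and an aggregate size d(t). Concentration c leaves a surviving fraction f, which may depend on size:

Survivors = N(t) × f(c, d(t)).

Dividing by N(t) still leaves d(t) in the result. For S. aureus, d is about 5–30 µm at 6 hours and reaches visible size by about 9. Both states occur in infected joints. S. lugdunensis may stay smaller, so copying the hour need not copy the size. Evidence for this species is sparse, and even S. aureus findings vary between labs, so d(t) must be measured locally.

1. Fix the target d. Examine whole aspirates for clumps, then measure widest spans by SYTO 9 confocal imaging. Lacking aspirates, borrow 5–30 µm provisionally.
2. Find t. Shake 10^5 CFU/ml in synovial fluid at 37°C and 200 rpm, imaging before, at and after 6 hours. Use the final vessel, and repeat for each fluid lot.
3. Dose at that size with an equal volume of double-strength drug in synovial fluid. If microscopic cultures clump visibly, restart with less incubation. Dose separate cultures after visible clumps form, if they do.
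4. Obtain N(t) from parallel wells. Because one aggregate makes one colony, first bath-sonicate for 5 minutes and digest for 30 minutes with proteinase K (100 µg/ml, 37°C). Verify dispersal by Gram stain and counts against a resazurin standard curve.
5. Separate the fluid's effect from that of prior aggregation by including broth and synovial fluid dosed at inoculation, both matched to N(t).
6. After 24 hours, centrifuge and read MICs. Disperse, plate and find the lowest c giving f ≤ 0.001, using CFU per well.

That concentration applies to one size, so determine it for both before generalising.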